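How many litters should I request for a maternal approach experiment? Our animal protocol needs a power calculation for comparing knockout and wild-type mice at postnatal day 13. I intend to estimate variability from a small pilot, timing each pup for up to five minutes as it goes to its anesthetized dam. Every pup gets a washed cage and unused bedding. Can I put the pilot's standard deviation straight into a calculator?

That calculation could give you a confident sample size for a test that barely measures approach. With only unused bedding underfoot, most pups of this age may freeze, even though the dam is present. If you enter them all as 300 seconds, the spread looks deceptively small, while any genotype difference is hidden behind the cutoff.

Fix the floor before estimating anything. Set aside dirty bedding from each litter's cage, and give every pup an even layer made from 30 cc of its own litter's supply and 100 cc of clean corncob. Wash and dry the cage and put down a new batch each time. Support for these exact proportions is limited, so use untreated wild-type pups from several litters to see whether most reach the dam. If they sit still, reconsider the bedding first. Extend the time if they walk but arrive late.

Once the settings are fixed, use that pilot to simulate power for the smallest difference you care about. Include censoring for pups that never arrive, along with variation both within and between litters.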